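Fluorescence lifetime imaging is meant to reveal when two tagged proteins meet, since close contact makes one tag's light die away sooner. The drug dynasore can counterfeit this result. It remains after fixation and rinsing, and contributes its own fast-decaying light to the same channel.

Calcium imaging is meant to compare cells' responses, expressed as multiples of resting brightness. Faintly labelled adrenal cells give unexpectedly small multiples, probably because much of their resting light comes from the cell itself and does not respond to calcium.

Foreign light can therefore invent an effect or shrink one, and measuring an empty background may not reveal it.

**Exercise**

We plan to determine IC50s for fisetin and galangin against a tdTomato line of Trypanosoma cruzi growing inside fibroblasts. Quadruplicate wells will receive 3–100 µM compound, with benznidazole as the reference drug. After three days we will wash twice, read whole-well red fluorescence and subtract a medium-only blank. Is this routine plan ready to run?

**Solution**

The plan assigns all red light from the cells to parasites. Yet the test compounds, like dynasore, are fluorescent and may stay after washing. Like the adrenal cell's glow, their light would pad a ratio, here treated signal over vehicle signal, and make the biological change look small. Active compounds could be rejected.

In Leishmania-infected macrophages, these flavonol aglycones obscure tdTomato from about 30 µM despite washing and blank subtraction, probably through emission from cell-associated compound. Their IC50s there require counts. For fibroblasts this is a suspicion, but enough to amend the plan.

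Add uninfected fibroblasts at every concentration, treated, washed and read identically. Interference should appear as signal beyond vehicle variation. Prepare infected chamber slides too, stain with Giemsa, and count amastigotes in 200–500 cells per culture. Accept a fluorescence IC50 only if interference-free doses bracket 50% inhibition. Otherwise, fit it from the counts.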